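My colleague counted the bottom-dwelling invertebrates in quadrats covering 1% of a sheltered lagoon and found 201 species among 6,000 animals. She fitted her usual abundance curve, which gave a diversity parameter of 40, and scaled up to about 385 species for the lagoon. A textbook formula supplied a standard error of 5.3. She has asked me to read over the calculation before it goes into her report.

That error bar is nearly four times too narrow. It matches √(α ln 2) for logseries α = 40, Fisher's plateau for a species count, which overlooks how much lagoon went unsampled. She should recalculate from her observations:

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Here s = 201, the unseen species number U = 184, x = 6,000/6,040 for the sample, and X = 600,000/600,040 for the hundredfold larger lagoon. The standard error becomes about 20, giving a 95% interval of 385 ± 39. Even this assumes a lagoon-wide logseries and leaves out clumping.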